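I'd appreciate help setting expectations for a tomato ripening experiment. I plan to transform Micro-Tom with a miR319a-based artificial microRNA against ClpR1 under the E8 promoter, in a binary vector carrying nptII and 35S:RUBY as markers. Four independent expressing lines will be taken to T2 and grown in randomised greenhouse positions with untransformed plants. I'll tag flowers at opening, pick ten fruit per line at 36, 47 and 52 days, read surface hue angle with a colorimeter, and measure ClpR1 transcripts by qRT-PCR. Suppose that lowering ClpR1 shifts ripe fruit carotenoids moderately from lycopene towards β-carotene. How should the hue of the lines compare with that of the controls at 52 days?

A moderate shift from lycopene to β-carotene would, by itself, make the fruit more orange and raise its hue angle. Transformation, the extra E8 promoter or the microRNA backbone could conceivably affect ripening, but large, consistent effects across four independent lines are unlikely, and nptII makes no pigment.

RUBY, however, converts tyrosine into red-violet betalain, and 35S is active in fruit as well as leaves. Your lines will therefore contain a strong pigment that the untransformed controls lack, in the very tissue the colorimeter reads. Betalain pulls hue towards crimson or purple, and visible amounts could easily outweigh a moderate carotenoid shift. Your qRT-PCR could confirm silencing without revealing this, and the linked marker will not segregate away in T2.

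At 52 days, I would expect your lines to be darker and more purplish red, with a lower hue angle than the controls (possibly wrapping past 0°), varying with RUBY expression. Measure lycopene and β-carotene by HPLC after organic extraction, which leaves the water-soluble betalain behind. If hue must be the readout, rebuild the vector without RUBY and include a non-targeting microRNA control.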